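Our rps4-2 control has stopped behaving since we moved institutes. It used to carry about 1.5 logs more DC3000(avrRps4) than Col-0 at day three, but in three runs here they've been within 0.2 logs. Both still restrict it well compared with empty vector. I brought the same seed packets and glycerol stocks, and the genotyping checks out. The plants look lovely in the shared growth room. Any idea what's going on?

My best bet is that the new room is slightly cooler, letting backup resistance do the whole job. In Col-0, rps4-2 can resist like wild type at 22°C yet be susceptible at 24°C, partly because the temperature-sensitive NLR SNC1 compensates when cooler. This doesn't hold in every lab, so test it with your plants. Col-0 also recognises AvrRps4 through RPS4B/RRS1B, so some protection may remain. Your genotyping and the restriction relative to empty vector argue against a seed or plasmid problem.

After temperature I'd suspect humidity, since drier air favours the plant. Next comes background priming from thrips, fungus gnats, different compost or pesticide treatments, which can happen in lovely-looking plants. Finally, a different spectrophotometer may have shifted your real dose, which day-zero counts will reveal.

Start by comparing absolute counts with your old data. If rps4-2 has fallen to the Col-0 level while empty vector is unchanged, stronger backup recognition fits. If everything is lower, suspect dry air, priming or a low dose. If Col-0 has risen instead, look for a warm shelf weakening its response.

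Put a logger at leaf height for a week, then split one sowing between the shared room and a clean cabinet at 24°C, ideally with your old compost. Don't go much warmer, since Col-0 itself loses resistance by about 28°C. Match your old light and humidity, or use eight-hour days and about 70% humidity. Infiltrate both sets with the same suspensions, including empty vector, at OD600 0.001, using six to eight plants per genotype, and cover half of each set once the leaves have dried. If covering restores the gap, suspect humidity, though lids also trap heat. If only the cabinet does, repeat there at 22°C to see whether the gap closes again. If it stays open, check PR1 in untreated plants, since high expression in the shared room points to priming. Ask the facility staff what they spray or add to the compost, too.

Meanwhile, request the rps4-2 rps4b or rrs1 rrs1b double mutant, which makes a much sturdier control for loss of recognition. A neighbour's eds1-2 will do for now, although you'll still need the single mutant for any claim about RPS4 itself.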